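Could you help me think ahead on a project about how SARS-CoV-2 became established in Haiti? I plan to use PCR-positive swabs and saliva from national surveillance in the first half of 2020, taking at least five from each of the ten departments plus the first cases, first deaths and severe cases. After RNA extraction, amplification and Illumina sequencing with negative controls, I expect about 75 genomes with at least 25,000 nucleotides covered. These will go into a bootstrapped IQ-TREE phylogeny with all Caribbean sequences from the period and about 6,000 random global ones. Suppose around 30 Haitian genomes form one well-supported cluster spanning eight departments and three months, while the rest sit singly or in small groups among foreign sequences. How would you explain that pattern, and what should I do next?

A large cluster can simply reflect heavy sampling of one local outbreak, but that would require most of its members to share a place and a short period. Yours would span eight departments and three months, with sampling deliberately spread across the country. Uneven sampling could distort its share of cases, but is very unlikely to create that reach. Contamination is also a poor explanation if the negative controls are clean and the cluster crosses sequencing batches.

The more relevant uncertainty is whether one cluster means one arrival. The virus gained only about two substitutions a month, so closely related viruses could have entered several times from a poorly sampled source, such as the Dominican Republic or a particular US community. Including all Caribbean sequences helps, although 6,000 random global genomes could miss the closest relatives. This could turn one introduction into a few. Erasing domestic spread altogether would require many travellers to bring the same lineage to eight departments while other imports remained diverse, which is much less likely.

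I would read the pattern as repeated introductions, with one lineage becoming established and spreading widely within Haiti, probably from a single arrival or a few related ones. The singletons and small groups represent other introductions with little sampled onward transmission. Early arrival, superspreading or passage through Port-au-Prince could explain the successful lineage without any increase in transmissibility, and 30 of 75 genomes should not be taken as a national prevalence estimate.

Next, check that the cluster's defining mutations are well covered, search the full databases for genomes carrying them, and rebuild the tree with those added. Then date its common ancestor, using an external clock-rate prior, and compare the interval with the first reported cases and the March border restrictions, remembering that importation can precede that ancestor. Travel histories for the earliest members will help identify the route.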